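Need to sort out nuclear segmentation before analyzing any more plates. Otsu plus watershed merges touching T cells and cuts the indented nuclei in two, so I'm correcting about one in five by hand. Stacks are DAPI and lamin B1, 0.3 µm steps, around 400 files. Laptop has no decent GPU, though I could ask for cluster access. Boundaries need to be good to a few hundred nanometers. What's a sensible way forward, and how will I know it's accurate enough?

I'd switch to Cellpose using both channels and request cluster access, since lamin helps separate touching nuclei.

1. Try a few cropped stacks on your laptop, setting diameter and z anisotropy. If errors persist, fine-tune on slices you've already corrected.
2. Refine each boundary to the lamin intensity peak.
3. Validate against 30 to 50 independently traced nuclei spanning your conditions, including awkward ones. Aim for 95% of boundary distances within 300 nm, checking z separately because it will be worse.
4. Count splits and merges across a few hundred nuclei, aiming below 3%, then freeze the settings and run everything.

Without the cluster, run Cellpose in 2D with slice stitching overnight, or try watershed on lamin with one seed per nucleus from heavily smoothed DAPI.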